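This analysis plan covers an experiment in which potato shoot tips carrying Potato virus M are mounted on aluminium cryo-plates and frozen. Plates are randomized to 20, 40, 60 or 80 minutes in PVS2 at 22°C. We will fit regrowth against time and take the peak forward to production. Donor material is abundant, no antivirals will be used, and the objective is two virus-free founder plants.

Virus M is hard to eliminate, and peak regrowth probably preserves infected cells near the meristem. We will therefore amend the design, adding 120, 135 and 150 minutes, and select the long exposure at which only about 3–5% of frozen tips form organized shoots, extending further if necessary. Brief or moderately long exposures will not qualify, because they can cost shoots without clearing infection. All production plates will be frozen, as soaking alone is unlikely to suffice. Since support for this target is slight, repeated RT-qPCR of every regenerant will determine success.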